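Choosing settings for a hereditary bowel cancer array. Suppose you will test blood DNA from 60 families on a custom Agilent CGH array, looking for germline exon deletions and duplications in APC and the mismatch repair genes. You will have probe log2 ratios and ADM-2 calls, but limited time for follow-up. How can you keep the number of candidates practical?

Most people first raise the threshold from 6 to 8. This discards true calls, predominantly short ones, while long, shallow artifacts persist. Expect to lose around half, a rough figure that includes unvalidated database matches.

Instead, stay at 6, without Fuzzy Zero. Require two or more probes and an absolute mean log2 ratio exceeding 0.3. At least one third of probes (two in a three-probe call) must be above +0.5 for duplications or below −0.8 for deletions. Look through every profile, including rejected calls, and confirm findings independently before reporting.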